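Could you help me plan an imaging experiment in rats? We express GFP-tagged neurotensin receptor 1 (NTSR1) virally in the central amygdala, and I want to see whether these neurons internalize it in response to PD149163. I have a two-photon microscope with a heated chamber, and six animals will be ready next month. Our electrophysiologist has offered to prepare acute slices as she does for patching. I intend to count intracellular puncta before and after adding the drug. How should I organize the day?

Put 1 μM SR48692, a reversible NTSR1 antagonist, in the holding chamber, and keep each slice there until you image it. Cutting probably releases the tissue's own neurotensin. With ordinary recovery, even neurons healthy enough to patch can reach the microscope full of puncta and short of surface receptors, which makes your agonist look weak. Some antagonist will carry over, but a high agonist concentration can still produce a clear response.

1. Prepare carbogenated cutting solution containing (mM) 87 NaCl, 75 sucrose, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 0.5 CaCl₂ and 7 MgCl₂. Cut 250 μm slices at 4 °C.
2. Recover them in that solution for 30 minutes at 33 °C, then hold at room temperature. The antagonist must be present throughout holding, and including it during warm recovery is reasonable.
3. Move one slice into drug-free, carbogenated ACSF at 31–34 °C, containing (mM) 125 NaCl, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 2 CaCl₂ and 1 MgCl₂.
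4. Take a baseline stack, add 10 μM PD149163, and image every 15 minutes for an hour.
5. Count vesicle-sized puncta against each slice's own baseline, which will contain some. Run untreated slices and slices left in antagonist too. Their counts should stay level or dip, with stimulated slices pulling away within 15–30 minutes.
6. Between runs, rinse parts that touched antagonist with 70% ethanol and then water. Replace parts that touched agonist.

These values come from limited work in mouse midbrain, and the benefit has only been judged qualitatively. Measure it in your first rats by also stimulating slices recovered without antagonist. If protected slices have crisp membrane labeling but respond slowly, wash them longer. Be cautious about extending the assay to potency, onset rates or low doses, because leftover antagonist could distort all three.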